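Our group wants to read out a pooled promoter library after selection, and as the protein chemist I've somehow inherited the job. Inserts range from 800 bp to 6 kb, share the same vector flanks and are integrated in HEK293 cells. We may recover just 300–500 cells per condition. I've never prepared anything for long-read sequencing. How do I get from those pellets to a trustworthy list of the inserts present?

I'd lyse the cells directly, amplify in short rounds with primers in the shared flanks and sequence the products by nanopore. Your main risks are losing scarce molecules and short inserts outcompeting long ones, so rehearse on spare cells first.

1. Collect cells in low-bind PCR tubes, ideally as two or three independent selections. Skip column purification, since you have only a few nanograms of DNA.
2. Add 10 µl of 10 mM Tris at pH 8, 0.5% Tween 20 and 0.2 mg/ml proteinase K. Incubate at 55 °C for an hour, then inactivate at 85 °C for 15 minutes.
3. Use all the lysate across two 50 µl reactions with a long-range polymerase and 0.2 µM primers. Extend for ten minutes at 65 °C with LongAmp Taq, or 6–7 minutes at 68 °C with PrimeSTAR GXL. Add 3% DMSO if GC-rich promoters struggle.
4. Run four rounds of ten cycles. Between rounds, clean with 1.0× magnetic beads, elute in 30 µl and carry 10 µl into fresh mix. This can give enough DNA while keeping long inserts, probably by renewing reagents and removing primer artefacts. The benefit with your lysates is uncertain, so compare it with a single 28–30 cycle PCR when rehearsing, looking for products up to 6 kb.
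5. Clean with 0.6–0.7× beads and measure by Qubit. A few hundred nanograms per reaction is usually enough for a sequencing core.
6. Request ligation barcoding, which keeps products intact, and about 50,000 reads per reaction, each barcoded separately.
7. Keep reads containing both flanks, align them to your library with minimap2 and discard those joining two different inserts.

Include a cell-free lysis blank, unselected cells and a known mixture of short, long and GC-rich clones at similarly low copy number. The mixture shows what you miss and helps set a read threshold above background. Keep plasmid stocks and PCR products away from your setup bench, because a trace can overwhelm these samples.

Trust inserts that recur across independent selections, and treat read counts as rough even when all sizes survive. An insert from a single cell may appear in only one of your two reactions, so absence there doesn't make it false.

Only if long inserts still drop out, sequence the products above 3 kb separately. If the cells are still alive, expanding them first makes recovery much easier, although growth differences can shift their proportions.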